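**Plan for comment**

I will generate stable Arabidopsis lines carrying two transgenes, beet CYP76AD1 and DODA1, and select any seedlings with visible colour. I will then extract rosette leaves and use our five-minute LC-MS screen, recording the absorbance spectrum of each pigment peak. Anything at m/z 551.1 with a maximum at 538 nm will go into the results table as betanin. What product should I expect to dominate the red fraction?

**Review**

You cannot safely predict betanin from this design, because it leaves glucosylation to the plant. When the same two genes are expressed transiently in Nicotiana benthamiana leaves, the betacyanin yield is low and the main product is gomphrenin I, with traces of betanin at most. That result need not carry over to stable Arabidopsis lines, but it gives you a specific alternative to rule out.

Your present criteria cannot do so. Gomphrenin I and betanin are the 6-O- and 5-O-glucosides of betanidin, and both would pass your mass and absorbance tests.

The most useful change is to run authentic standards of both alongside your extracts. Replace the short screen with a method that resolves them: an RP18 column at 0.6 ml/min, with acetonitrile rising from 2% to 22% in 0.1% formic acid over 20 minutes. Check the separation before assigning any sample.

If betanin itself is the goal, add the 5-O-glucosyltransferase Db5GT to the construct and check those lines the same way. Order both standards now, and fill in the table according to retention time.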